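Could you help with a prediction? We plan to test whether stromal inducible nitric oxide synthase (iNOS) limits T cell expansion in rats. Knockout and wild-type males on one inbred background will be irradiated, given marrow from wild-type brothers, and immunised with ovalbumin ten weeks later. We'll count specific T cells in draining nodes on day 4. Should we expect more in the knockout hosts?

Most people would ask about graft-versus-host disease, but your inbred, sex-matched donors make that unlikely.

My concern is that you are altering a whole animal to remove one local activity. Functions depend on common equipment, so others can vanish unnoticed. Mutations that stop HIV integrase binding RNA also stop it binding the host protein INI1, which makes blaming their effects on RNA unsafe.

Your unintended casualty could be the trapping of circulating lymphocytes. With fewer precursors gathered, knockout hosts could give lower counts, and you would call a suppressor a helper.

In mice, irradiated iNOS-deficient hosts can lose trapping even though intact knockouts retain it, reversing the apparent effect. That rests on few animals, with impaired vasodilation only a proposed explanation, so in rats it is a suspicion. To settle it, add unirradiated rats of both genotypes and include unimmunised animals in every group. Count total and bystander lymphocytes in the same nodes, then divide each group's immunised geometric mean by its own baseline. Interpret specific counts only if those ratios are comparable. If knockout hosts stay near one while the others swell, report the stromal contribution as unresolved.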